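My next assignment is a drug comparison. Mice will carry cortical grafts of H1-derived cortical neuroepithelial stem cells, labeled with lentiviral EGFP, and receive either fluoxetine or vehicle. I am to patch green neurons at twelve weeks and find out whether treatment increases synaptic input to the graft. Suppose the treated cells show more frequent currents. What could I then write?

A quick "fluoxetine increases graft input" would include neurons I never had a chance to sample. With AAVS1-EGFP, these grafts contain dim or dark human neurons, on the evidence of uncounted histology. Bench experience is that EGFP delivered in other ways also fades as this cell type differentiates.

I'll identify human neurons in both groups by STEM121 and MAP2 staining with green hidden, then score native EGFP. Patched cells get Alexa Fluor 594 fills and STEM121 confirmation. I'll state the drug effect for EGFP-positive neurons only, giving each group's missed fraction.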